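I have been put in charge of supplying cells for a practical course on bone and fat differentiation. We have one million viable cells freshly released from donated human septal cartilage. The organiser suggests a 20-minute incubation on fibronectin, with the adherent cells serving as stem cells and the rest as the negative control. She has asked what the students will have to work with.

Plan for about 550,000 adherent cells, and test adherent, unattached and unsorted cultures together before assigning any control. That is my advice, because fibronectin retains around half of a septal digest, far exceeding articular or progenitor-based predictions. After expansion, I expect similar growth and standard stem markers throughout, and no extra cartilage matrix over unsorted cells. Our supposed negative control might even make bone and fat, as its multipotency is disputed. Collagen patterns are disputed too. With outcomes mixed across labs, I will count attachment and check all three lineages and collagens I and II myself.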